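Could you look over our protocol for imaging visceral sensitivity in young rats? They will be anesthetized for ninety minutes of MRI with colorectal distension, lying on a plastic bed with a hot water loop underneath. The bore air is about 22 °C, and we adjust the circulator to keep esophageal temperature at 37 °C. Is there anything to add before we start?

Measure the skin directly over the water loop. That small patch must replace the whole body's heat deficit, so it can become noxious while core temperature looks perfect. In mice it can reach 44–47 °C with the back near 35 °C. Rats may differ, so check yours.

Once core temperature settles in the bore, read the loop, mid-belly and back separately, using fiber-optic probes calibrated in the magnet. If contact exceeds about 39 °C, enclose the rat in air near core temperature, turn down the water and measure again.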